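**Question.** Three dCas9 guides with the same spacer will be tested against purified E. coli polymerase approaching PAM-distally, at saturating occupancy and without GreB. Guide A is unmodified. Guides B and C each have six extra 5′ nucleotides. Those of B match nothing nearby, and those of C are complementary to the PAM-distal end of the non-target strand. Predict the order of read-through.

**Model answer.** The additions are equally long, but only one is left free at the edge where strand removal starts. A free end probably assists the onset of peeling, so added bulk need not mean added resistance.

Polymerase rezips the DNA and displaces each guide from its 5′ end. B offers it a dangling tail, so treating B as equivalent to A would exaggerate the benefit of C.

Read-through should be highest with B, intermediate with A and lowest with C. An unpaired extension weakens the roadblock, while C's extension is of the kind known to strengthen it, pairing with the displaced strand to bridge the bubble. Expect about 40% for A and 10% for C. B's value must be measured, so run all three with the same chase time and use a pilot to set the number of collisions.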